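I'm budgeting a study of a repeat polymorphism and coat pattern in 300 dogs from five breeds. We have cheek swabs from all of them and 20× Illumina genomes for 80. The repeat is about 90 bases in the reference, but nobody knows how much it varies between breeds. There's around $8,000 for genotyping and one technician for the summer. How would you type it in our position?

I'd type all 300 by fluorescent PCR and capillary fragment analysis, which is cheap and resolves single repeat units.

1. Run ExpansionHunter on the 80 genomes to preview the variation and find flanking variants your primers should avoid. Treat lengths as rough estimates even when they fit within a read, since at 20× only a few reads will span each 90-base allele, and repetitive flanks leave fewer usable ones.
2. Design a product of about 200 to 250 bases with one FAM-labelled primer. Use 10 to 20 ng of DNA in 10 µl, adding 1 M betaine if the repeat is GC-rich.
3. Pilot 24 dogs covering all five breeds and the predicted extremes. Check them on a gel too, to catch alleles beyond your size standard.
4. Sanger sequence several homozygotes to convert sizes into repeat counts and reveal interruptions.
5. Send the rest to a core facility, with three reference dogs and a blank on every plate, and repeat 10% blind.

Allow roughly $3,000 to $4,500, including extraction and repeats, and six to eight weeks.

Long alleles can drop out, so check for excess homozygotes within each breed and long alleles seen only in the genomes. If alleles exceed about 500 bases or differ in internal sequence, spend the remainder on barcoded nanopore amplicon sequencing.

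Mix breeds and coat patterns across plates, and test the association within breeds, since ancestry alone can produce a convincing result.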